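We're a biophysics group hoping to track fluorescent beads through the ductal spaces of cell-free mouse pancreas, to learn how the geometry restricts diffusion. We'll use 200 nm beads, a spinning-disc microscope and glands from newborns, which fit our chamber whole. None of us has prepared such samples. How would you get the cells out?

By choosing a small organ you have also chosen an immature one, and you need its cavities to outlast their lining. Walls that haven't yet strengthened can buckle when the material beside them disappears.

Newborn pancreas compacts even after brief, dilute NaOH, probably for that reason. Your beads would meet closed passages and broken boundaries, and you would mistake those for the gland's geometry.

Reinforce the matrix before removing anything. A 5-minute crosslink of freshly dissected tissue in 5 mM EDC preserves the spaces and basement membranes. Make it fresh in 0.1 M MES, pH 4.7, and agitate at room temperature. The cells will still come out with acetone for 2 hours, 10 mM NaOH for roughly 20 minutes and DNase for 2 hours. Rinse in water after each treatment, wash for three days in PBS, and compare duct outlines with native sections before adding beads.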